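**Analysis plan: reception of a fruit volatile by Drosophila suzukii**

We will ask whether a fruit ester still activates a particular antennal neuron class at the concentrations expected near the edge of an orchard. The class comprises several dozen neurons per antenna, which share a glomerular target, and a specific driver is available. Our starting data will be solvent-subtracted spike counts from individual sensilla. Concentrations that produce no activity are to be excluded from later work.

No concentration will be excluded on spike counts alone, and each null will be reported as "not detected" with its confidence interval. Calcium imaging of converging terminals can reveal responses missed by averaged recordings, probably through pooling. This is known only from limited evidence in one D. melanogaster neuron class, so we will test it here.

Both methods will use one GCaMP6f genotype, solvent and four dilutions around the electrode threshold, with identical delivery, equal trial counts and prespecified windows. Two-photon imaging will cover both glomeruli at 11 Hz and 925 nm. Stimuli will ascend, with solvent interleaved, as three 500 ms pulses at 45 s intervals.

The outcome will be ΔF/F averaged over all glomerular pixels and presentations. It must exceed solvent and increase with concentration. Any treatment effect on sensitivity will be assessed alongside spike dose-response curves, because calcium and firing can diverge.

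If imaging resolves weaker stimuli, it will define detection. Otherwise we will retain electrodes and check projection neurons before excluding a concentration.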